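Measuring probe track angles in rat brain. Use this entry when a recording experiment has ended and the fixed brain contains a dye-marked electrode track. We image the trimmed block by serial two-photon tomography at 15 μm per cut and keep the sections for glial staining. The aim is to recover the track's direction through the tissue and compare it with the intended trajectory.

Each plane is imaged between blade passes and stitched separately, so unnoticed shifts can accumulate and mimic an angled track. Totals may reach a few hundred microns, though that figure reflects one instrument.

1. Embed with 90 μm fluorescent agarose beads, a few hundred per plane, visible in both microscopes. Spheres keep one lateral centre across cuts, whereas tissue landmarks may truly slant.
2. Fit each bead's centre and uncertainty σ. Drop poor fits and odd sizes, which suggest debris.
3. Link nearest neighbours across physical sections, since only shared beads reveal movement.
4. Find all offsets d together by minimising Σ[(Δx − Δd)²/(σ_i² + σ_j²)] over matches between planes i and j. Fix one offset at zero to make the solution unique, and repeat for y.
5. Subtract the offsets before fitting the track, because 2 μm per cut adds nearly 8°.
6. Identify stained sections by bead pattern before affine registration, since they can flip or get shuffled.
7. Plot offsets against depth to learn our own drift, and confirm that held-out beads show no lean.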